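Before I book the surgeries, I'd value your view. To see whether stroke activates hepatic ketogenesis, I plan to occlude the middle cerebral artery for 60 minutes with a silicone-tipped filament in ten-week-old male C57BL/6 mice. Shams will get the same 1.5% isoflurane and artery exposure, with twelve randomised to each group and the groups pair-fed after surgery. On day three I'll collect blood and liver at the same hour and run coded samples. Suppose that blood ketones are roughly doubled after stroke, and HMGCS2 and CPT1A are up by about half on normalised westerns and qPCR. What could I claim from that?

You could claim that stroke activates the hepatic ketogenic programme and roughly doubles blood ketones at day three in these mice. My first thought was that mice eat poorly after a stroke, and fasting alone raises ketones, HMGCS2 and CPT1A. But your shams are pair-fed, so they share that shortfall, and you sample both groups at the same hour. Reduced intake therefore isn't a good explanation for the difference. Anaesthesia and artery exposure are matched too. Higher ketones alongside increased message and protein for both enzymes point to greater production by the liver, beyond what eating less would cause. I'd book the surgeries.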